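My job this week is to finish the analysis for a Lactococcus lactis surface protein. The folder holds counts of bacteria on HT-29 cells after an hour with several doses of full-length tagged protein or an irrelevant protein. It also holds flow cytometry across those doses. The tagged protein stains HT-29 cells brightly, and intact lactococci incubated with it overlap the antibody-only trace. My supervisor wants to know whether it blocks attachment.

These counts arise as bacteria and dissolved protein compete for sites on the cells. The more of the relevant sites the protein occupies, the fewer bacteria remain after washing. That reasoning breaks down when the added protein also grips bacteria, because it can then tether extra ones and drive the count upward. In that case I would need a fragment that binds only the host.

Here, though, the lactococci show no signal above antibody alone, while the bright HT-29 staining tells me that detection works. The protein has no hold on the bacteria, so I have no reason to truncate it. I'll analyze the experiment as it stands.

At each dose, I'll divide bacteria per cell by the irrelevant-protein value to get R, then plot 100 × (1 − R) as percent inhibition. If inhibition grows with dose, I'll report that the protein blocks sites used for attachment, noting that paralogs could use those sites too. If the curve is flat, I'll check whether the cells were saturated. If they were, other adhesins may suffice on HT-29, and I'll suggest another line.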